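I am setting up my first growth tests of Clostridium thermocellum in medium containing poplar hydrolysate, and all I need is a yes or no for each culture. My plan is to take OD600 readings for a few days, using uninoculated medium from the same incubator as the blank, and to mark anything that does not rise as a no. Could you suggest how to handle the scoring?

A quick "no" could mislabel a growing culture. This organism can lighten poplar hydrolysate medium to below the blank, masking turbidity; the basis is negative ODs and fading noticed but not quantified. Accept strong rises. For flat traces, spin culture and blank anaerobically and promptly compare supernatants against water. If the culture's is lighter, or the trace is negative, try following each whole-sample reading minus its own supernatant reading. That correction is unproven here and includes precipitate, so confirm rises by counting cells. Mark "no" only for cultures still flat after these checks.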